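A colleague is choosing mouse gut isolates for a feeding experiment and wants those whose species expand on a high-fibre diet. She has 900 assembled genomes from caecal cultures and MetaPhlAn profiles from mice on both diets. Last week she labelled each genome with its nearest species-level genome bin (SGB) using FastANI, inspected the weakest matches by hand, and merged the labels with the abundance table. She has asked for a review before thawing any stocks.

The merge needs one more check, because nothing so far establishes what MetaPhlAn calls these organisms. FastANI compares whole genomes, whereas MetaPhlAn looks for markers. Even within one database release, they can disagree for every isolate in a bin, including excellent matches. Inspecting weak hits misses this, and a good fibre responder could appear absent or inherit a neighbour's response. I recommend the following.

1. Confirm that the references were SGB centroids, or representatives where centroids are lacking, from the release behind the profiles.
2. Hold each best hit as provisional if identity exceeds 94% and matched fragments exceed 30% of total query fragments.
3. Draw three to five genomes at random from every bin, and add all that missed the cutoffs. Covering every bin matters most. The number per bin is untested, and profiling more members will show whether it suffices.
4. Simulate reads separately for each genome with ART's HiSeq 2500 model, using tenfold coverage and the caecal libraries' read length.
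5. Run MetaPhlAn with the original version, database and settings. Expect one dominant SGB, since several substantial hits suggest contamination or ambiguous markers.
6. Tabulate FastANI labels against MetaPhlAn labels. Keep agreements, and rename a whole bin when all its tested members return the same alternative. If they split, profile every member and decide individually.
7. Rescue genomes that missed the cutoffs with their MetaPhlAn label. Drop those that neither tool assigns.
8. Save both labels and the decision, then merge again on the identifier exactly as printed, including any group suffix.

Finally, she should revisit frequently cultured bins that never appear in the mice. If their own simulated reads go undetected, their abundance is unknown and should not be entered as zero. The cutoffs are working choices and no general mismatch rate is established, so she should report her own.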